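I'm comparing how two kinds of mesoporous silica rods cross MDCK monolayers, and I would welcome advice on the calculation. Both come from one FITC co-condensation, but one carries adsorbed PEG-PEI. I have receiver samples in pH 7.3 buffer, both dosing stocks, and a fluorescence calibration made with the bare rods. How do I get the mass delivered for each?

Ordinarily one calibration would serve, but yours would undercount the coated rods. Despite its positive charge, PEG-PEI can dim them roughly 5- to 20-fold. Evidence for that range is sparse, so measure the blank-subtracted coated-to-bare signal ratio at equal silica concentration and gain.

Build a curve from each dosing stock in receiver buffer. Dissolve standards and samples by rocking overnight in 1 M NaOH, alongside blanks, then read at 490/520 nm. Mass equals receiver volume × (signal − blank)/slope, using the corresponding curve. Small amounts may represent leaked dye rather than rods.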